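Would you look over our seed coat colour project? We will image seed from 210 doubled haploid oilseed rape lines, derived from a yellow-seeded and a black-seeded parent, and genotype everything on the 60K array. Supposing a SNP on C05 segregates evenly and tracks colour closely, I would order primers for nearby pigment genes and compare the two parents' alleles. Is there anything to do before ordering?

Yes, check that both parents have those genes. A C05 SNP can segregate evenly even where an A05 duplicate has replaced the segment. The probe probably reads A05, though linked sequence outside the deletion remains possible.

In unfiltered data, look for neighbouring markers that all fail in one parent and around half your lines. Score that block as present or absent and compare colour. Confirm replacement through read depth, near zero on C05 and doubled on A05, and sequence both junctions. If it holds, investigate lost and duplicated genes alike. If calls and depths are normal, order your primers.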